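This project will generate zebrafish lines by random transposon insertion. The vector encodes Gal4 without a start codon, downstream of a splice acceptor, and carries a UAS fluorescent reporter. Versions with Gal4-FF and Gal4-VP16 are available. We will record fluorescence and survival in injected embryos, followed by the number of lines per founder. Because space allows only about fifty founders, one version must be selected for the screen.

Choosing Gal4-FF for its presumed safety would overlook the larger risk of recovering no lines. As a fusion expressed at endogenous levels, it is probably too weak to detect, whereas Gal4-VP16 fusions have shown no evident toxicity. Gal4-VP16 will therefore be our default. Because that evidence comes from one backbone, we will first inject both versions at 25 pg, with and without 25 pg of transposase mRNA, and image at three days using identical settings. If Gal4-FF gives dimmer transposase-dependent fluorescence, we will reject it before raising any founders.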